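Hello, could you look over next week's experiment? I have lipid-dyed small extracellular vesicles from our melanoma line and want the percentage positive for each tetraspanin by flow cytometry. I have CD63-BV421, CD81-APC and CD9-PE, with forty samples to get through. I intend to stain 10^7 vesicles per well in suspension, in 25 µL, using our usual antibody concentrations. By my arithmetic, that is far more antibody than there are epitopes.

Pilot one sample first, because calculated excess does not guarantee labeling. Your small wells could miss about three quarters of the CD63 positives detectable in 100 µL, with CD81 and CD9 looking fine. Twice the concentration may not recover them. Start CD63 at 10 µg/mL in 100 µL. Separately for each antibody, test 25 against 100 µL across 2.5–20 µg/mL and 2.5–10 million vesicles, using matching isotypes. Keep the cheapest setup where increasing antibody, increasing volume and lowering input all leave the percentage no higher. Evidence across antibody clones is lacking, so trust your pilot.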